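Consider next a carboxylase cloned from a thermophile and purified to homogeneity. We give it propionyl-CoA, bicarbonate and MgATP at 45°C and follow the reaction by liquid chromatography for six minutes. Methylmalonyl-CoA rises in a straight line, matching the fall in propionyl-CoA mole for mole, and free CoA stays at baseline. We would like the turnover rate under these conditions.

You may recall that in hot crude extracts, the thioester product can hydrolyze before it accumulates. There we would feed labeled bicarbonate and look for labeled methylmalonate. But notice the balance here. Every molecule of substrate consumed appears as intact product, and no CoA is being released, so there is no missing material to chase.

We can trust the peak. Convert its areas to amounts with a standard curve, fit the slope against time, and divide by the moles of active sites. That gives the turnover rate we wanted.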